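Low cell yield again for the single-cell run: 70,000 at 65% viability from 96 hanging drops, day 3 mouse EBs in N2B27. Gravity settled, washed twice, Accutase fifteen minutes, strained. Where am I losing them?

My best bet is the settling and washes. In N2B27, hanging drops often form several small aggregates instead of one EB, and these sink slowly and get aspirated. You're recovering about 730 cells per drop, where I'd expect several thousand from a 500 to 1,000 cell seed.

In order of likelihood, I'd address these:

- Small EBs are being discarded or sticking to plastic. Coat tips and tubes with 1% BSA, rinse the lids, spin at 200 g for 3 minutes and wash only once.
- Dissociation is incomplete, leaving clumps on the strainer. Use 0.5 ml Accutase at 37°C, triturating gently at 5 minutes and every few minutes after, and stop once you see mostly single cells. Dilute in cold medium with 0.1% BSA, use a pre-wetted 40 µm strainer, rinse it, and spin at 300 g for 5 minutes in a swinging bucket.
- Cells are dying before harvest, which could also explain the 65% viability. Look for shrunken drops and debris halos. Keep plenty of PBS in the dish, and move the EBs into fresh medium on day 2.

To tell these apart, run a spare lid. Inspect ten drops before collecting, check the discarded washes under the microscope, and count before and after straining. Aggregates in the washes mean collection losses, while clumps on the mesh mean underdigestion. Stain a few intact EBs with propidium iodide too, since little staining there with poor final viability points to handling.

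If the drops contain multiples or the yield stays low, switch to ultra-low attachment U-bottom 96-well plates. Seed your usual number in 40 µl, spin briefly, and add 150 µl medium at 48 hours.

For the run itself, keep the cells on ice in PBS with 0.04% BSA and load within 30 minutes, aiming for over 85% viability. If you need dead cell removal, double the starting material, because it can cost half your cells.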